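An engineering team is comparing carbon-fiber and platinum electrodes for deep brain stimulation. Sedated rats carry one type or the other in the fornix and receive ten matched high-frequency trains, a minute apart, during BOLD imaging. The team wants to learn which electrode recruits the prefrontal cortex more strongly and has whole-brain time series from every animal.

1. What should be inspected before averaging?

Inspect each first hippocampal response, blind to electrode, and label it persistent or brief. Persistence suggests afterdischarges, although evidence is limited and recordings should confirm them.

2. Why not simply delete that train?

Persistent sessions, often about half, can show weaker prefrontal activation much later. An electrode with more of them by chance could look inferior.

3. How should the electrodes be compared?

Compare per-rat means of trains five to ten within each class present. Add class counts and the overall comparison, because electrode type could itself affect afterdischarge probability.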